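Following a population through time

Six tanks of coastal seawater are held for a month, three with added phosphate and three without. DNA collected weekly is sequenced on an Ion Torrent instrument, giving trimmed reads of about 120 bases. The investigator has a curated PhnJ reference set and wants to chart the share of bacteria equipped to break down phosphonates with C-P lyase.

On any instrument, a read this short encodes only 40 amino acids, and fragments of other proteins can match even flawless references. While carriers are scarce, this background may inflate phnJ roughly tenfold and flatten or reverse its time course. Measure phnI and phnM alongside it, after confirming that the three occur together in reference genomes.

For each gene, divide hits by gene length and by mean copies per carrier, remembering that phnM can have extras. Divide the result by the average hits per unit length of several universal single-copy genes.

The three estimates should agree within counting error and single-copy scatter, come from the same lineages, and move together over the month. Recalculate with only the lineages that all three support, and search excess reads against a general protein database. That check matters because false matching is only the likely explanation, and sparse references could instead depress the lowest count.

Report a treatment response only when all three genes show it. Otherwise, present every curve and provisionally prefer the lower, taxonomically plausible values.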